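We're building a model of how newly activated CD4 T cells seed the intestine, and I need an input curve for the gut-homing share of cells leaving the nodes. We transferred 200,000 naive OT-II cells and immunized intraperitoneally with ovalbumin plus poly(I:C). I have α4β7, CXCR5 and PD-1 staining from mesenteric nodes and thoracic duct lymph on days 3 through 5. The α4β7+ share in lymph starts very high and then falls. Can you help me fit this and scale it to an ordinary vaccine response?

Before fitting, find out how much of the early peak depends on your transfer. Scaling down assumes that precursor number changes cell counts while leaving percentages alone. However, 50,000–200,000 OT-II cells produce a larger α4β7+ share in day 3 mesenteric nodes than 5,000 do, the reverse of what competition for priming predicts. Your model would probably overstate early seeding. The fall in your lymph curve cannot supply a correction, because the response also changes with time.

1. Prepare recipients of 5,000, 50,000 and 200,000 cells under the same immunization. Harvest on both days 3 and 5, since the later day alone hides the effect.

2. Compare the early phenotypes in nodes. At the lowest dose, day 3 blood holds only around a hundred donor cells per gram, too few to characterize.

3. Compute high-dose percentage minus low-dose percentage for every marker and day, with confidence intervals. Anticipate an α4β7 surplus that fades by day 5, and no detectable shift in CXCR5+ or CXCR5+α4β7+ frequency.

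4. Check exit before giving it a dose-dependent parameter. Weigh terminal blood and, for each subset, divide donor cells per gram of blood by donor cells in the nodes. Similar ratios are expected and argue against altered egress, though survival and tissue entry also influence them.

5. Collect lymph using the smallest transfer that yields enough events. If that is still large, run low-dose node controls and mark the early input as dose-dependent. Keep sampling lymph for CXCR5+PD-1+ cells, which blood can miss.

Then fit the curve and rerun the model with a lower early peak. Let the node difference guide that sensitivity analysis, without treating it as an exact correction for lymph. The evidence covers just one receptor and regimen, so repeat the titration before extending the model to another antigen dose, adjuvant or route.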